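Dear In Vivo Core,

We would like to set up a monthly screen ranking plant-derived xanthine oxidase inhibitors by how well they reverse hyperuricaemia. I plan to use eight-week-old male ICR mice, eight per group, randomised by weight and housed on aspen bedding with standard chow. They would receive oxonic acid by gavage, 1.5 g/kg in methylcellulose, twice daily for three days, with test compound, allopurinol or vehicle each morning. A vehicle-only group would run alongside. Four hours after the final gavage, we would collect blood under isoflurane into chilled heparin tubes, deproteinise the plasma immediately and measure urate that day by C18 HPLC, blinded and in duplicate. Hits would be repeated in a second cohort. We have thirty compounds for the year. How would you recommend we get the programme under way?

Your rankings will all depend on the gap in plasma urate between oxonate-treated and vehicle-only mice, so it is worth considering what could create or erase that gap. Mouse blood can generate urate after collection, but chilling and immediate deproteinisation address this well. Isoflurane, chow and bedding are shared across groups and are unlikely to distort the order.

The chromatographic peak is less secure. Assuming ultraviolet detection, it represents anything that absorbs at that wavelength and retention time. Urate is weakly retained on C18, and you are giving 3 g/kg daily of another very polar, ultraviolet-absorbing heterocycle. Oxonate or its breakdown products could overlap with urate, although good separation and detection near 290 nm would reduce that risk. Any such contribution would be absent from vehicle-only mice and would therefore look like successful induction. Duplicates and a second cohort would reproduce it. Even a fall with allopurinol would not exclude it, because allopurinol also lowers normal urate.

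This matters because oxonate inhibits uricase reversibly, and mice remove urate quickly as inhibition fades. Your large, repeated doses may sustain the rise for four hours, but that cannot be assumed, as laboratories report mixed results on how well oral oxonate alone raises urate in mice. You could have little true hyperuricaemia at sampling and still see an enlarged peak. Most plant polyphenols should elute well after urate, making them less worrying. Some may lower urate through excretion, but that still counts towards the reversal you want to rank.

I recommend starting with one small pilot of vehicle, oxonate and oxonate plus allopurinol, with two precautions. First, verify the peak using oxonate-spiked blank plasma and uricase digestion of neutralised extracts, with enough enzyme to clear a urate spike despite residual oxonate. Second, sample at roughly one, two and four hours, and adopt a time when verified urate is clearly raised and allopurinol lowers it. I am unsure whether the present method would mislead, but confident that the risk warrants settling before you commit thirty compounds to it.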